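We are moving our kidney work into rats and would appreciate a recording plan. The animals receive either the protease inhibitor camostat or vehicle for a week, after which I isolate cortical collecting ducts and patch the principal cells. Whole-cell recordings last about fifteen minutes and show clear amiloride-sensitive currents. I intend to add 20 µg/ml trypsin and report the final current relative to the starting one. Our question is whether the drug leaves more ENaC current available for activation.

Replace the final reading with an early one at a fixed time, and add mock-treated cells. In mouse collecting ducts, trypsin's effect tops out at roughly 3–5 minutes and then wanes, while untreated current slowly increases. If rats behave similarly, your endpoint would mix a faded response with considerable drift.

The evidence for that timing is limited to one laboratory's mouse preparation, so begin with rat pilots. Use +3 minutes unless they show a different peak, and lock in your choice for both groups.

In each recording, remove and restore 4 µM amiloride in continuous two-minute cycles, checking that washout is complete. Each cycle yields ΔI, the unblocked minus the blocked current. Take two baseline cycles, with the second at −1 minute, and add trypsin to both solutions at zero. Keep 2 µg/ml soybean trypsin inhibitor in the enzyme-free baths.

Calculate ΔI(+3)/ΔI(−1) for every cell, then subtract the mean ratio of cells given a mock exchange on that schedule. Camostat and vehicle animals each need their own mock cells, since their drift may differ. Report absolute currents and time courses as well.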